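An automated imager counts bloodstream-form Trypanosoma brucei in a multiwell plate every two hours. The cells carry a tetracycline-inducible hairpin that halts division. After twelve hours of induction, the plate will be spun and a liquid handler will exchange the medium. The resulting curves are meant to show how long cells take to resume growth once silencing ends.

Inducing with the customary 1 µg/ml tetracycline risks silencing continuing after the exchange. If a fraction f of dose C remains, cells still experience fC. Leaving a thousandth gives 1 ng/ml, near tetracycline's arresting dose of roughly 2 ng/ml. Since f is never zero, minimise C while preserving arrest.

Titrate doxycycline from 0.03 to 3 ng/ml, centred on 300 pg/ml, and take the lowest concentration that always matches full induction. Though potent, it permits recovery at such doses and reportedly varies less than tetracycline. These values derive from one line, so establish yours.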